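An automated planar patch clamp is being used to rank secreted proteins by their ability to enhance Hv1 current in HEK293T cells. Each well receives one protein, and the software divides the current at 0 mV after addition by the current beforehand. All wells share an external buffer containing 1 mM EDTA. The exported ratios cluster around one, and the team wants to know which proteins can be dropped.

Begin with the current, I = Gmax·P·(V − Vrev), where Vrev is the reversal potential and the activated fraction is P = 1/[1 + exp(−zF(V − V½)/RT)]. With maximal conductance and driving force fixed, each ratio equals P(after)/P(before).

As a simple model, write the midpoint as V½ = V₀ − S·f. Here S is the largest available shift, and f runs from zero to one as the activated voltage sensor is stabilized. EDTA alone supplies around 40 mV in these cells. If that brings f near one, a protein acting similarly cannot move V½. Active and inactive proteins then both score one, so none can yet be dropped.

The remedy is to lower the starting f by rescreening without chelator. Assign pH-matched wells to buffer, protein, EDTA and protein plus EDTA, and fit full activation curves. These wells also check the assumed saturation, which matters because the chelator's mechanism is unknown.

Finally, f could rise through either binding or zinc removal. Retest hits on the weakly zinc-binding H140A channel and on S3–S4 loop mutants, and measure association by FRET.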